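It is easy to mistake a cell's faster weight gain in early mitosis for faster manufacture of its contents. The cell also swells, probably drawing in ions that register as mass. A simultaneous rise in protein synthesis does not exclude this. Biosynthesis is better estimated with swelling inhibited.

In general, a composite signal overstates any one contributor, even when it moves just as that contributor should.

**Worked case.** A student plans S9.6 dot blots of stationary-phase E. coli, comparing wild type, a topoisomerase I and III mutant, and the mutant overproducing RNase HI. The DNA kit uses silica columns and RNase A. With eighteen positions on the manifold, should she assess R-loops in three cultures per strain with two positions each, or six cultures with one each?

Hybrids correspond to biosynthesis, and double-stranded RNA to swelling. This RNA can withstand RNase A and bind S9.6, so if it is also abundant in stationary phase, single untreated spots would assign too much hybrid to the mutant. Unlike swelling, it can be removed after harvest.

Rescue is no substitute for removing it, because its signal too can peak in the mutant and fall under RNase HI overproduction. She should use two positions per culture. Both receive DNA digested with RNase III, at 2 units per 300 ng for three hours at 37°C, and then repurified. One digest also contains RNase H and should leave an almost empty spot. Subtracting that spot from its partner gives the hybrid signal.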